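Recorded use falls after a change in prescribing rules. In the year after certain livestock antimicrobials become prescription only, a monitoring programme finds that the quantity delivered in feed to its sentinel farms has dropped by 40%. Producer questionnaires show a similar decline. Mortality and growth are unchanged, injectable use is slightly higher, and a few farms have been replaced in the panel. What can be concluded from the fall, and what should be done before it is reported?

The programme can conclude that recorded in-feed deliveries to its panel fell by 40%. A real reduction is the likeliest explanation, but its size and its attribution to the rule need checking. The questionnaires offer limited support, as producers may be consulting the same invoices, omitting products bought elsewhere or giving the expected answer.

Start by repeating the comparison on farms present in both years, per kilogram of animal or per animal produced. Losing a few heavy users or keeping fewer animals can move a total considerably. If the fall persists, panel turnover is not the explanation.

Then check substitution by adding up feed, water and injectable use by class, in both active ingredient and daily doses. Water medication matters most, as it is the natural replacement for feed, and switching to more potent drugs reduces mass without necessarily reducing treatment. See whether the extra injectables include fluoroquinolones or third generation cephalosporins.

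Confirm completeness by reconciling prescriptions, veterinary sales, mill records and farm invoices for both years on a sample of farms, especially those with sudden zeros. If vets can sell premixes directly, the rule may have moved some purchases to them. Mill records and questionnaires can both miss these, so check veterinary sales before calling a prescription unfilled. Look for new suppliers or product codes, and plot several years of monthly data to reveal stockpiling or an existing decline.

Report the change on continuing farms with a confidence interval, alongside total use, as having followed the rule change. If other routes or suppliers cannot be verified, restrict the claim to recorded feed deliveries, noting that in-feed use may be higher. Stable mortality and growth are reassuring, but do not exclude more illness.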